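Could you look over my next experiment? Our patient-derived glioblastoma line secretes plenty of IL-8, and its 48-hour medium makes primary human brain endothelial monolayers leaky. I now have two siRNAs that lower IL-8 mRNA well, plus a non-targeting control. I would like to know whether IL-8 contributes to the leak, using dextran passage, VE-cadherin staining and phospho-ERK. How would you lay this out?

Most people would begin by putting each medium on the monolayers at full strength. That can make a successful knockdown look useless, probably because the remaining IL-8 and factors such as VEGF still produce a maximal response. You need a dose at which losing ligand can change the outcome.

1. Measure IL-8 in the media by ELISA for both siRNAs, and preferably a third. Lower mRNA does not guarantee depletion of secreted protein.

2. Titrate the non-targeting medium, using neat, 1:5, 1:20, 1:50 and 1:100, and keep going if the response holds. Include knockdown medium if you can spare it.

3. For each assay, select a dilution giving slightly less than the plateau response but much more than baseline. Commit to it before your independent repeats. Try around 1:20 first, although that value has only narrow support and your line may differ. Medium that is submaximal when neat needs no dilution.

4. Dilute every medium equally with serum-free medium. For 1:20 in a 12-well plate, mix 50 µL with 950 µL per well, and scale for inserts. Remove all the starvation medium and add the warmed mixture.

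5. Collect phospho-ERK lysates at 5 minutes. Fix for VE-cadherin at 5–15 minutes, because junctions may largely reform by 30. Read passage of 40 kDa FITC-dextran, used at 1 mg/mL, after roughly an hour of treatment.

6. Test whether the response returns when recombinant IL-8 brings knockdown medium up to the diluted control concentration. Compare with an IL-8 neutralising antibody and a 45-minute pretreatment with 200 nM SB225002 to block CXCR2. Stronger inhibition by the drug suggests leftover IL-8 or another ligand for that receptor. Expect phospho-ERK to fall only partly, as it has many inputs.

Present the neat and diluted results together. Reduced leak after dilution supports a contribution at that dose, while necessity in neat medium or a tumour remains unproven.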